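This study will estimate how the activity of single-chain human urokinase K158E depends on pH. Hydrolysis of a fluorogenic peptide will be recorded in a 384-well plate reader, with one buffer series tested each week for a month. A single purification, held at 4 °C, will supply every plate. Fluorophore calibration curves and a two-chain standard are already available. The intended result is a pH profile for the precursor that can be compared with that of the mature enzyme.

Rates will be eligible for analysis only if the protein was stored from dialysis onward in PBS, pH 7.4, containing 10 mM benzamidine, freed of inhibitor by size exclusion that day, and plated immediately. Eluates will not be reused. Without these measures, storage time could mimic a pH effect, because urokinase appears to activate K158E by cutting after Glu158. Fluorescence cannot distinguish that product from an intrinsically active precursor.

The outcome will be the apparent active fraction, f = v / [kcat × E × S / (KM + S)]. Here v is the calibrated, blank-subtracted rate, E is total enzyme, and S is substrate concentration. Both constants will come from the two-chain standard with this substrate at each pH. Signals within blank error will yield upper limits.

Mutant activation has only limited support, and protection over a month remains untested. Every plate will therefore include pH 7.4 reference wells, with reducing and nonreducing gels run that session. If reference f exceeds its fresh value by more than replicate error, the batch will be replaced regardless of gel appearance.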